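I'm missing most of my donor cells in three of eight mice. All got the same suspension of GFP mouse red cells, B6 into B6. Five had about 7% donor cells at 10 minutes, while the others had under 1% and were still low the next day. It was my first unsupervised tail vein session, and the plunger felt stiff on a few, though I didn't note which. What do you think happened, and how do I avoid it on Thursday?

Those three injections most likely went into the tissue around the vein. A stiff plunger is the classic sign, and the same suspension worked in five matched recipients, so rapid clearance is very unlikely. It's a common first session problem. Record those three as presumed failed injections and leave them out of the survival analysis.

On Thursday, warm the mice for 5 to 10 minutes in a warming box at about 37°C, or dip the tail in 40°C water for 30 seconds. Good dilation helps more than anything else. Use a fresh 27 to 30 gauge needle, bevel up and almost parallel to a lateral vein, starting about a third of the way up from the tip. The vein is shallower than you expect.

Push a little first. It should flow with almost no resistance, and the vein should clear. If you feel pressure or see a white bleb, stop and retry closer to the body or in the other vein. After two or three attempts, hand over, or use retro-orbital injection under anesthesia if you're trained and approved.

Note each injection's quality as you go, and keep the 10 minute bleed as your delivery check, with a cutoff chosen beforehand. Prepare cells for two extra mice, and try to get someone to watch a few saline injections before then.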